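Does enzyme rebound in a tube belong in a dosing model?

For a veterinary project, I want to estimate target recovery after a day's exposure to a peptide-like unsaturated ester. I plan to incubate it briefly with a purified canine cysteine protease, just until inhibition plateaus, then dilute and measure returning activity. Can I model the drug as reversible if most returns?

Not yet. On human cathepsin L, some such esters inhibit within 30 minutes and permit rebound after 1 hour, but barely any after 12. Check your protease for this, stability permitting, starting with those two preincubations and dividing final rates by those of same-age vehicle controls.

Vanishing rebound more likely reflects slow, permanent bonding than a tightening but reversible complex, although a reversible aldehyde produces that pattern too. Prolonged dialysis with mass spectrometry is worth trying to separate them. Model reversibility only over exposures where rebound stays large and steady.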